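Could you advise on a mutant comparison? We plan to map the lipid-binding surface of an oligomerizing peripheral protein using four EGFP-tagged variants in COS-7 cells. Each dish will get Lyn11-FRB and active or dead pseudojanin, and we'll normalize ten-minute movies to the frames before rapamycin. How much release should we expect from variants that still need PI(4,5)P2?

All your reference measurements contain an added component that you assume does nothing. If such a component mimics the treatment, part of the response is spent before you measure it. In splicing reporters, a supposedly neutral insert can itself suppress a splice site, so real suppressors look inactive beside it.

Your added component is the anchor. If it displaces protein beforehand, expect less release than lipid dependence would suggest, and you might map the wrong surface.

Lyn11-FRB can indeed lower membrane localization, although the evidence covers one protein and the mechanism and typical size are unknown. Dead-enzyme cells carry it too, and normalization resets the loss to 100%.

Image each variant alone, with anchor, and with the complete system, matching expression, total DNA and timing. Compare unnormalized membrane intensity divided by membrane plus cytosolic intensity, taking free EGFP as the floor. Retest unresponsive variants without the anchor, using about 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and protein alone.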